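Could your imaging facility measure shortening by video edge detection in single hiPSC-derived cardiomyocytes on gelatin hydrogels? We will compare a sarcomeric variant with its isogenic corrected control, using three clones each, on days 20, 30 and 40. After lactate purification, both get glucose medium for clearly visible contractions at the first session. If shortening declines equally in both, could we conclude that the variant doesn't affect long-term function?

Genetic background would ordinarily be the first objection, but your isogenic clones answer it. Our concern is that both groups will spend weeks under a condition selected for the first measurement. If its early benefit gives way to harm, controls deteriorate too, and a real difference can vanish in the common decline.

Your glucose medium might do this. In traction measurements on polyacrylamide, it can yield bigger, more forceful cells on day 20 that then weaken and die earlier, especially on stiff substrates. You could therefore miss a defect because the controls never had the chance to stay healthy. Results vary between labs, and for shortening on gelatin this remains a suspicion.

Lactate purification medium can itself maintain single cells through day 40, with no glucose recovery, so please send each genotype in both media. For the lactate arm, use glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate, renewed every two days. Confirm that the variant tolerates it, as the evidence comes from healthy cells. We will follow shortening and survival to day 40, and see whether lactate preserves the controls and separates the genotypes.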